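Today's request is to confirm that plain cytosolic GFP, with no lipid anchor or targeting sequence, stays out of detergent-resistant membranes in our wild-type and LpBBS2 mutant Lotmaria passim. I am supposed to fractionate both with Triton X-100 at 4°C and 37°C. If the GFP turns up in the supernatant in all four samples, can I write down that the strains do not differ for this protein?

Matching blots would make me hesitate if the protein pelleted cold and dissolved warm. Acylated reporters do that in both these strains, and it takes a 20°C extraction to reveal how differently they behave. But this GFP has no anchor and is already soluble at 4°C, so there is no transition between my two temperatures to locate. It is soluble in both strains at 20°C too. I will run the four samples as requested and, with GFP in every supernatant, record no difference between the strains.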